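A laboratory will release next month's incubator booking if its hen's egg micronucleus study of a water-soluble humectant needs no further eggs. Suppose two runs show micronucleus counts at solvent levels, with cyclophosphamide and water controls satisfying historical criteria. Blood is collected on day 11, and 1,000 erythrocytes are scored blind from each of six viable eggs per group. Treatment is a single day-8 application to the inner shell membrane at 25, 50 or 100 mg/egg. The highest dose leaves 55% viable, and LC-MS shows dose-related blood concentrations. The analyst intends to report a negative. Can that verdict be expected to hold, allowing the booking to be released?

What the scorer counts is the fraction of circulating erythrocytes carrying micronuclei on day 11. For solvent-level counts to mean that the humectant does not cause chromosome damage in this assay, the compound must reach the blood, the dose must be adequate, exposed cells must divide and be sampled, and the scoring must be able to reveal an increase.

Delivery is the step most easily taken for granted, since a water-soluble substance placed on the shell membrane might never reach the embryo. Here, dose-related blood concentrations demonstrate that it did. Underdosing is also answered, because 100 mg per egg leaves only 55% viable, and going appreciably higher would risk leaving too few survivors to interpret. That mortality could raise concern that the most affected embryos were lost or that toxicity suppressed cell division. However, six viable eggs were available per group, and the half and quarter doses show no increase either, although an effect masked at the top dose would be expected to emerge there.

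A single application could miss its target if few cells were dividing, but erythroid cells proliferate intensively between days 8 and 11. The immature spleen does not efficiently remove micronucleated cells at this stage, so early damage should remain visible at collection. The cyclophosphamide response shows that these eggs could activate a compound requiring metabolism and that the scorers could detect the result. Acceptable water controls argue against a high background hiding an effect, while blind scoring of 6,000 cells per group, with agreement between two runs, makes bias or a chance miss of a substantial increase unlikely. A very small effect can never be excluded, but that limit applies to any negative result.

Each step from application to count has support, and further eggs would resolve no specific doubt. The verdict can be expected to hold as a negative under the conditions tested, so the laboratory should report it and release the booking.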